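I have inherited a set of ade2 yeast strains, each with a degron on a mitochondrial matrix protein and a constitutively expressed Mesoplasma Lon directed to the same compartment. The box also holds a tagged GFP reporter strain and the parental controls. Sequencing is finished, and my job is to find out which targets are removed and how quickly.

Constitutive expression tempts me to sample any healthy culture. However, these cells show degradation only once adenine becomes limiting and growth slows, so exponential cultures or supplemented YPD could make every strain seem a failure. For timing, I need to control when adenine falls.

I will grow the strains in synthetic complete medium with 2% glucose and 50 mg/L adenine to OD600 1.2–1.5 and save uninduced samples. After washing, I will resuspend at about OD600 3 in medium containing 1% glucose and 0–2 mg/L adenine. I will sample hourly, expecting loss after 2–3 hours and harvesting at around four.

Red cells only tell me that adenine is depleted, so I must also see the reporter fade. Controls lacking the protease or the degron get sampled alongside, because untagged GFP brightens during induction. Another culture stays in high adenine.

This behavior is known mostly from W303 reporter images, so each target needs its own blot. For proteins with a second location, I will use isolated mitochondria treated with proteinase K.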